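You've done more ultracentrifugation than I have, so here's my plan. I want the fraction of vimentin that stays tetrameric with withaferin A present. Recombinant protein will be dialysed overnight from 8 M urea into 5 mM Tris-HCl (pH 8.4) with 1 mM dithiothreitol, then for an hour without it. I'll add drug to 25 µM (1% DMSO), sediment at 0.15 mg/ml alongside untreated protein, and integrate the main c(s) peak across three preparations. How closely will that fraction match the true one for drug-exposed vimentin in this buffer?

I start from what c(s) measures, which is signal distributed by sedimentation rate. In 5 mM Tris at pH 8.4, vimentin should be predominantly tetrameric, and larger assemblies should run ahead of it. Bound drug adds under 1% to each chain's mass, while free drug barely sediments and mainly adds a baseline offset.

Could the DMSO shift the association? At 1%, it raises viscosity by roughly 2% and barely changes density, which moves the peak slightly without changing its area. To alter the fraction, it would have to break a very stable tetramer or overcome the strong charge repulsion that prevents assembly here. I find both unlikely, although I would put 1% DMSO in the untreated sample and reference sectors to match the optics.

I also wonder about leftover dithiothreitol, since withaferin A reacts with thiols and an hour of dialysis will not remove it all. The drug is in roughly ninefold excess over the 2.8 µM vimentin chains, so a few micromolar would hardly matter, whereas hundreds could lower the exposure over time. A small sample and frequent buffer changes during that hour keep this down. It bears on the effective dose, while the peak would still faithfully report the protein in the cell.

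Finally, large aggregates could pellet before the first scan and leave a deceptively pure tetramer peak. I doubt that much would form at this low ionic strength, and a 10% loss should be visible when I compare an initial low-speed scan with the early plateau.

I would expect your fraction to match the true one closely, to within roughly five percentage points, with most of the protein probably still tetrameric. I would go ahead, using the same integration limits after solvent correction and expressing the peak relative to the protein signal loaded.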